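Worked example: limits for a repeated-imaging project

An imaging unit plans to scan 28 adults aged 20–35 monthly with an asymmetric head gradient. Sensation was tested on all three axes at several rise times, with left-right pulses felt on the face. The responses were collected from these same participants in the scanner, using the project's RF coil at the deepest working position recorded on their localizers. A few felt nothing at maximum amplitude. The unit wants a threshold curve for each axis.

Facial stimulation calls for caution when limits are borrowed from bench tests or from older volunteers. An unnoticed footward shift can raise the left-right threshold by roughly 20 mT/m per centimeter, although that figure rests on one coil. Greater age raises it too, and agreement on the other axes cannot exclude either effect.

Here, however, the left-right responses come from the intended participants in their imaged working position. Nothing is being transferred between setups or populations, so the ordinary analysis is appropriate.

For each axis, code every exposure as felt or unfelt, retaining the participants who reached maximum output without sensation. Dropping them would bias the threshold downward. Fit

logit(P) = β0 + β1τ + β2G,

where τ is zero-to-peak rise time and G is zero-to-peak amplitude. The median curve is

G50 = −(β0 + β1τ)/β2.

Because half the group would feel stimulation on this curve, apply the unit's normal operating margin below it. The left-right axis needs no additional reduction, and no further volunteers are required.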